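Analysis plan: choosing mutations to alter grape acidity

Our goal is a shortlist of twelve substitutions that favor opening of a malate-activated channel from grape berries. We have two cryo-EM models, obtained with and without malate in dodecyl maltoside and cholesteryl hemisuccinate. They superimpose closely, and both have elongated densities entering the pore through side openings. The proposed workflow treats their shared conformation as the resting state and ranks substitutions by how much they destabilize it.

The ranking must wait, because our supposed resting state may be held by cholesteryl hemisuccinate (CHS). Its succinate can occupy malate-binding arginines and apparently trap lipids in the pore, so we could end up selecting mutations against an additive's binding site.

We will first repurify without CHS from extraction onward, image with and without malate, and classify on pore and lipid density without symmetry. Any malate-dependent states will then guide the shortlist. Evidence for this artifact comes from one channel, so if nothing changes, we will seek activated models using bilayers and voltage.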